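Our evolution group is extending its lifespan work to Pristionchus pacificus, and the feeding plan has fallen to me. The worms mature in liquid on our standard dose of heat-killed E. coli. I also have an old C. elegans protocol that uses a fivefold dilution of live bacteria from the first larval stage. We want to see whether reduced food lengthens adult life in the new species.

The natural first move is to copy the fivefold dilution, but that margin belongs to live food. With heat-killed bacteria, C. elegans larvae can stall as dauers after just a twofold reduction, probably because heat destroys essential nutrients. Support for that threshold is limited, and Pristionchus may behave differently. I will grow the whole cohort on our proven dose, then wash the young adults and lower their food. Before ever restricting larvae, I would watch a small culture on that batch and dilution for a week and require nearly all to mature.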